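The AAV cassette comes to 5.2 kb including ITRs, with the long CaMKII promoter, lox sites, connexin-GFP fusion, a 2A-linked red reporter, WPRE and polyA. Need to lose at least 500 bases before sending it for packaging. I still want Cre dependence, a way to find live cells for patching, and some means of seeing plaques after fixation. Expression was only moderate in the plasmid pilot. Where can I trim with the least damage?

I'd swap the 1.3 kb CaMKII promoter for the 0.4 kb version. That brings you to about 4.3 kb and keeps every function, with Cre supplying the specificity. Compare expression in neurons before packaging.

If it drops, or you rely on the promoter for excitatory selectivity, try these in order:

1. Replace WPRE with WPRE3, saving about 350 bases, and use a short synthetic polyA, saving about 175 against bGH. This only just fits. Keep some WPRE, given your moderate expression.

2. Replace GFP with HA or V5, saving nearly 700 bases. You can patch red cells and immunostain plaques, but recheck coupling with the new tag.

Keep the red reporter, because sparse GFP puncta are a poor guide for patching.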